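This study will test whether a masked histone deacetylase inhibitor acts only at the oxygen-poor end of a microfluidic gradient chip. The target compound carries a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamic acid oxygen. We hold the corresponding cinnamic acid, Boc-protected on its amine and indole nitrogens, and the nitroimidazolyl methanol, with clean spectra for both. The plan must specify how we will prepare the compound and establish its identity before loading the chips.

We will build the hydroxamic acid first and attach the mask afterward. Coupling the acid to a ready-made alkoxyamine would guarantee an oxygen linkage, but O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine is unstable. Its decomposition rate and mechanism are unknown, so we will not rely on chilling or prompt use. With the other nucleophilic nitrogens protected, direct alkylation gives the O-linked product in good yield.

**Preparation**

1. We will activate the acid with carbonyldiimidazole (1.5 equivalents) in dry THF for one hour at room temperature, add hydroxylamine hydrochloride (2 equivalents), and stir for 18 hours. The expected yield is 50–65%.
2. We will separately convert the alcohol to its chloride, treating it as a potent alkylator.
3. We will deprotonate the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloride, and allow 18 hours at room temperature, expecting 70–85%. Base and chloride will start at 1.0–1.1 equivalents each. Batches will remain small and unheated because sodium hydride in DMF can run away thermally.
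4. We will remove the Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature. Reversed-phase HPLC should return 50–60%, or roughly 20–30% overall.

**Acceptance criteria**

LC-MS after alkylation must show a gain of 139 Da. A gain of 278 Da indicates dialkylation and will prompt us to reduce base and chloride. Because the N- and O-linked isomers have identical masses, we will also require an oxygen-bound methylene by carbon NMR and loss of the ferric chloride color reaction. Each batch will be checked by HPLC for free inhibitor, which would act across the whole chip and flatten the response.

These expected yields rest on a single scaffold, and sodium hydride may not be the best base. A pilot will therefore precede the main batch.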